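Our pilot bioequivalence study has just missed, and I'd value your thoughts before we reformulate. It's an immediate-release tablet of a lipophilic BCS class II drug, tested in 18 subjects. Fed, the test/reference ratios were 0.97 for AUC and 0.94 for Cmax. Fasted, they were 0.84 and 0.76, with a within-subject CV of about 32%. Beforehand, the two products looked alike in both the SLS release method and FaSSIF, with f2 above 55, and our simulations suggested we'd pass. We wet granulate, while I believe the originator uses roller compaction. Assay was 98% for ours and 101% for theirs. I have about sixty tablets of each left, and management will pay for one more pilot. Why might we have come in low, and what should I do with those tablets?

My best bet is that your granules disperse more slowly or release coarser drug, which food and solubilising media would mask. The size of the gap is uncertain, but your fasted Cmax 90% interval is roughly 0.63 to 0.91, so chance alone is unlikely, and assay explains only three points.

I'd use each product's tablets like this:

1. Spend ten on disintegration, dispersed particle size and Raman or XRPD. Slow breakup calls for lighter granulation or more extragranular disintegrant, coarser drug for micronisation, and a form change for dry processing.

2. Use eighteen for tougher dissolution in triplicate, at 50 rpm in dilute FaSSIF and surfactant-free buffer, sampling closely over the first 30 minutes.

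3. Use twelve for transfer from gastric medium into FaSSIF, starting at pH 1.6 and about 5. Do this first if the drug is a base. Faster precipitation would point to a polymer difference, so compare the ingredient lists.

4. Keep twenty as benchmarks for prototypes.

Check the individual profiles too, since later Tmax supports slow release, while one or two subjects could exaggerate the gap.

Run the second pilot once a test ranks the products correctly, ideally fasted, with two prototypes against reference in 24 to 30 subjects. If nothing separates them, try finer drug and roller compaction as those prototypes.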